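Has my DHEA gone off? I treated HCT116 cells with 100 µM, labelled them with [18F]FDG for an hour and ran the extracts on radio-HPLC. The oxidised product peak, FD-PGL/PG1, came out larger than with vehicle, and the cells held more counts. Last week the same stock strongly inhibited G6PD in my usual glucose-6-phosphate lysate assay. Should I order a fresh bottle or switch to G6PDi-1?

Your stock may be fine. Either drug can increase uptake and FD-PGL/PG1, because blocking glucose-6-phosphate oxidation doesn't determine which way FDG metabolism moves. Repeat your assay using FDG-6-phosphate, with and without DHEA. Then silence G6PD and hexose-6-phosphate dehydrogenase (H6PD) separately, confirm by blotting at around 72 hours, and label the intact cells. Assign the peak only to an enzyme whose loss reduces it. Provisionally expect a drop without G6PD and little change without H6PD. Labs disagree here and data are sparse, so check both in your line.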